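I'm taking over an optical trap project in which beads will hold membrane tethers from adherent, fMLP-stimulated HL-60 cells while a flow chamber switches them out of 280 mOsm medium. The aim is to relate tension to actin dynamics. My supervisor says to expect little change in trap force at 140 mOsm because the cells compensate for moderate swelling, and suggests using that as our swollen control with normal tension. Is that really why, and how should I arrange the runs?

Compensation is a possible explanation, but it hasn't been demonstrated. A small or short-lived rise could also escape detection. What I can expect in these cells is that 140 mOsm leaves polarity intact without a detectable increase in tether force, while 70 mOsm raises force and eliminates polarity. Using a trap doesn't remove the need to establish what each dose does, especially as laboratories don't all see the same thing.

I'll record a baseline, follow the force through the switch, and measure the same cell again at five minutes. I'll do separate runs at 140 and 70 mOsm, keeping fMLP constant. An isotonic switch will show what the flow itself does to the bead. I won't infer anything about tension from a cell still looking polarized.

If force goes up at 140, even briefly, I'll drop it as the control, and use it as the treatment if the rise covers my imaging window. If only 70 raises force, I'll search between them for the mildest effective dose. If 140 tracks the isotonic runs throughout, I'll keep it as the control and describe it as showing no detectable force increase.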